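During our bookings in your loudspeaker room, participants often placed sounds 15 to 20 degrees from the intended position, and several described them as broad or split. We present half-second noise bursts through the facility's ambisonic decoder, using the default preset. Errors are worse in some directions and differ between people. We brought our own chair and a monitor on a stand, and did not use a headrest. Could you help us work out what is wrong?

My best bet is that heads were away from the array's center, where even 10 to 20 cm can shift or split images. I would check these in order:

- Center the head, set the ears level with the main loudspeaker ring, and use a small headrest.
- Remove the monitor, which blocks and reflects sound. If that helps, lower it or use a tablet. Replace a high-backed chair too.
- Ask us to check that the preset matches the loudspeaker layout and your files' order, channel ordering and normalization (AmbiX or FuMa).

For a quick diagnosis, play bursts from single loudspeakers. Errors there suggest furniture or routing, while errors only with decoded sounds suggest seating, calibration or decoding. If blur persists, try max-rE weighting at the highest supported order, or present targets from individual loudspeakers.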